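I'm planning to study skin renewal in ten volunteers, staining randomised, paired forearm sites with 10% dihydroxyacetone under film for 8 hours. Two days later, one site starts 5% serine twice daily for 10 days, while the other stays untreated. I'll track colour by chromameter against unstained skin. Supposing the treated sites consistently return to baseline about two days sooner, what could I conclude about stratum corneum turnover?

Let's start with what the colour is attached to. Dihydroxyacetone reacts with amino groups in the outer stratum corneum, forming brown products that stay with the corneocytes and leave as those cells are shed. By waiting two days, we let the colour develop before treatment, and by pairing sites we remove much of the variation between people.

Could serine be removing the colour while the cells stay put? We would need it to destroy or extract a meaningful share of pigment that has already formed. Serine is neither an oxidising bleach nor a useful reducing agent, and much of the pigment is bound to protein. Its obvious reaction is with free dihydroxyacetone, which would make more brown product, and little of that starting material should remain after two days. Chemical fading is therefore an unlikely explanation.

Next we should look at what else differs between the sites. One receives twenty applications of a vehicle, with some rubbing, while the other gets nothing. Hydration helps the enzymes that loosen corneocytes, and friction removes loose cells, so these could plausibly supply some or all of a two-day difference in a fade lasting one to two weeks. That would still be real shedding, but it affects what we credit for it. Hydration can also shift the optical reading a little, so we should measure before each application, although this is unlikely to make remaining stain consistently disappear.

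We can reasonably conclude that the treatment sped up loss of the stained stratum corneum, which is faster turnover as this method measures it. If untreated sites cleared in, say, twelve days from the start of treatment, ten days would mean a roughly 20% higher average clearance rate. The conclusion applies to the serine preparation as applied, and we would need a vehicle-only site to credit serine itself. It doesn't directly show faster cell production in the living epidermis.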